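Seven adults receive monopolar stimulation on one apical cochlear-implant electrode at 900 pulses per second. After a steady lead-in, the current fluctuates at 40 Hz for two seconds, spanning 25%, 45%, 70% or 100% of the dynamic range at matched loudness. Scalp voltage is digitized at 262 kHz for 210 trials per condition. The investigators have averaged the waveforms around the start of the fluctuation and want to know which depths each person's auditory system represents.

Measure phase-locking at 40 Hz throughout the fluctuation. The reason follows from the three signals that each trial produces.

The first is a transient cortical change response. It usually sinks into noise below full depth despite continuing encoding, leaving a growth curve only one informative point.

The second is the steady-state response, which follows the envelope and commonly survives at shallower depths. With delay τ, it has the form A·cos[2πf(t−τ)], so its lag is 360fτ degrees.

The third is implant artifact, with the same frequency but τ near zero. Suppress it at the opposite mastoid, referenced to Cz, by interpolating from −100 to +900 µs around pulse onsets before filtering. Additional full-depth recordings at 34, 37, 40 and 43 Hz give τ as the slope of unwrapped lag divided by 360. Proceed only with delays around 30–50 ms.

Random-phase noise has zero mean Fourier coefficient, whereas phase-locking shifts that mean. For N segments whose real and imaginary parts have mean m and covariance S, therefore, calculate T² = N·mᵀS⁻¹m and compare (N−2)T²/[2(N−1)] with F(2, N−2). The shallowest depth reaching p < 0.05 is an upper bound on neural encoding threshold.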